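A negative parasite PCR on cat faeces is easily read as an uninfected cat. Yet magnetic-bead extraction can deliver inhibitors together with the DNA, delaying amplification until a light infection is missed. Washing the faeces first with chloroform and methanol reduces the inhibition.

The general point is that successfully collecting a target does not ensure that it can be detected among everything collected with it.

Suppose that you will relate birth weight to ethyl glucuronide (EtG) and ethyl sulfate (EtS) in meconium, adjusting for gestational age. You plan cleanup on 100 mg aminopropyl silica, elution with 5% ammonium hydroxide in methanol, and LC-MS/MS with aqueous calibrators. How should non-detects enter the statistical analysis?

First work out what a non-detect could mean.

| Cat faeces | Meconium |
|---|---|
| Parasite DNA | EtG and EtS |
| Co-extracted inhibitors | Impurities released by methanolic ammonia |
| Delayed amplification | Probably weakened ionisation |
| Missed infection | Missed exposure |

Exposed infants could land in the lowest category, distorting the association however you code it. The preparation must change, though here the separation happens on the cartridge and its solvents have to be learned.

- Replace methanol with acetonitrile in the ammonia step. EtS elutes in 1 mL of 5:95 ammonium hydroxide (25% stock)/acetonitrile, while EtG and impurities remain.
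- Afterwards, remove impurities with 1 mL of 1% formic acid in methanol, which does not strip EtG. Rinse with methanol and dry.
- Elute EtG with 1 mL of 3% formic acid in methanol, and evaporate the fractions separately.

Calibrate in meconium cleaned this way, and treat non-detects as lying below the limit established in that matrix.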